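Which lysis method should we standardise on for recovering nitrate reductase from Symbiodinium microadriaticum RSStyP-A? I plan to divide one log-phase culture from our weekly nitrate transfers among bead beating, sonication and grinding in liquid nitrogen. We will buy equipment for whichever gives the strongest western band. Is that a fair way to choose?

Only if the starting cells contain enough enzyme to see. Routinely grown RSStyP-A gives little or no nitrate reductase signal, so all three methods could look useless even when they extract well. Starving and refeeding reliably produces the band in this strain. Keep the culture in nitrogen-free f/2 for four days, then add 500 μM nitrate in the light, with no ammonium. Harvest after three and six hours, dividing each harvest equally among the methods. Compare bands near 110 kDa within each time point, and base your purchase on those.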